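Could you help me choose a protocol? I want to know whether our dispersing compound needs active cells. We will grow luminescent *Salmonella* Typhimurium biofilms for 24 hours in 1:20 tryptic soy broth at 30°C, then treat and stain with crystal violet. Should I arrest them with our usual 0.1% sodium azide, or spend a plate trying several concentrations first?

Your first option takes inhibited to mean inactive. Disabling treatments often leave some function, and a sensitive response can run on what remains. An overproduced adrenaline receptor with an "uncoupling" mutation still signals substantially, probably because abundance and amplification make up for the defect.

Your leftover function would be metabolism. If it supports dispersal, you could credit the compound with attacking the matrix when it really needs the cells.

So spend the plate. Silencing these biofilms takes about 6% (w/v) azide for 2 hours, far above preservative doses. Try 0.5–10%, reading luminescence every 15 minutes, and take the lowest dose that holds the signal at background throughout the assay. Keep it present with the compound. Confirm that azide alone preserves biomass, as 6% does for 4–6 hours. Dispersal that stops under azide and returns after washout then supports a need for active cells. These amounts can kill, so weigh in a fume hood and wash out before any acidic staining step.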